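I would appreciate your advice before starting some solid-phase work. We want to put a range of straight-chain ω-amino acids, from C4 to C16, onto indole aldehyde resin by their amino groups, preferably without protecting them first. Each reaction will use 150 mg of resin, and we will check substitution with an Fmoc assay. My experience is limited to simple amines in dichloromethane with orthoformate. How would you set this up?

You can leave them unprotected, but plan on two changes. Use 3:2 acetic acid/methanol, because dichloromethane will dissolve too little. Above all, dry the reaction with molecular sieves. Carrying your orthoformate over into the acidic mixture would cut substitution to around one third of what sieves provide.

On the first day, mix each resin portion with 5 g of 3 Å sieves in 5 mL of anhydrous methanol. Get 2.43 mmol of amino acid entirely into solution in 7.5 mL of glacial acetic acid, add it, and shake the tube lying flat for 18 hours at 37 °C.

On the second day, pour the resin off the sieves, using the same liquid to chase out trapped beads. Add 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol and stir for 18 hours at room temperature. Keep the tube vented in a hood, as hydrogen forms and HCN may too, and segregate the liquids as cyanide waste.

On the third day, clear all the dust with methanol washes and run your assay. Your whole series lies within the established range, so start with sieves throughout.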